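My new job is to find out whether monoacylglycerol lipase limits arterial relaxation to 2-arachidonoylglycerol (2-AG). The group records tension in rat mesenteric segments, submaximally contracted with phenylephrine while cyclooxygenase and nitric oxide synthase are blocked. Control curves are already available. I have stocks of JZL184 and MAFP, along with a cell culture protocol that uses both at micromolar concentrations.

Cultured cells never have to hold a contraction for my readout, but these arteries do. That makes borrowing the concentrations risky. JZL184 above 300 nM or MAFP above 30 nM may relax the vessel, imitating potentiation or leaving little tone to work with.

I will start at those two values and allow 40 minutes before 2-AG, giving covalent inhibition time to develop. Since those limits rest on little evidence, my first recording will be inhibitor versus vehicle in contracted segments, without 2-AG, lasting as long as a whole curve. Any extra fade means I dilute further.

Once tone holds, I can step 2-AG from 1 nM to 10 µM. Relaxation is 100 times the fall in tension divided by the initial contraction above baseline. I will compare pEC50 values where there are plateaus and areas where there are none.

What if nothing shifts? Before reaching for more drug, I should incubate longer or check that it protects deuterated 2-AG in arterial homogenate.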